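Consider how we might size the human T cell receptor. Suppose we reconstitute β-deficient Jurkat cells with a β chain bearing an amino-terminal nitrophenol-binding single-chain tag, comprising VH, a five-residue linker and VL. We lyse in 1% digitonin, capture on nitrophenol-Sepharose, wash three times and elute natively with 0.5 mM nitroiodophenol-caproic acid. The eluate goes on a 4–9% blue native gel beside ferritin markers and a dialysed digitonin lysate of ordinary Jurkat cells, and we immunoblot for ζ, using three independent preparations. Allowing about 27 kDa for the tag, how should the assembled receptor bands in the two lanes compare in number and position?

If I imagine getting the wrong size despite clean capture, good markers and three agreeing preparations, I need something built into every tagged receptor. That takes me back to the linker. Five residues are too few for VH to pair with its own VL, which normally requires about twelve or more. The domains instead pair between chains, forming a diabody. Here each chain is attached to a receptor, so the tag would join two receptors together.

Could that be a minor species? I doubt it, because confinement in the membrane favours pairing, and the resin selects for complete VH–VL binding sites. Digitonin, hapten elution and blue native electrophoresis should all preserve the link.

I therefore expect ordinary Jurkat lysate to give one main assembled band, roughly near 440 kDa ferritin. The tagged eluate should give a prominent band at about twice the sum of that size and 27 kDa, around the ferritin dimer, possibly with higher multimers. Any band just 27 kDa above normal should be weaker, arising from dissociation or pairing with unassembled tagged β. The large forms would mimic natural receptor clusters, so I would rebuild the tag with a 15 to 20 residue linker before sizing the receptor.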